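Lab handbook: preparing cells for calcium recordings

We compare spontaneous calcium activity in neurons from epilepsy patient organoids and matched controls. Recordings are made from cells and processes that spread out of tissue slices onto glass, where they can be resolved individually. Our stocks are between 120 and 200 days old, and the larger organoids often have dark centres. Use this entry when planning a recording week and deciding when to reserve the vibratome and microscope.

The essential rule is to section and plate in a single session.

1. **Reserve the vibratome for plating day, about five days before recording.** Leave the organoids uncut until then. Preparing slices ahead seems kinder to the tissue, but several days of floating can stop them adhering, and you will have no outgrowth to record.
2. **Pick smaller organoids and tolerate some dead core.** It usually separates during cutting or over the next few days, while the rim remains able to attach and grow.
3. **Apply any viral calcium indicator 48 hours before sectioning.** Labelling intact organoids reaches their outer cells and removes a reason to keep slices waiting.
4. **Start the glass the evening before.** Use 0.1 mg/mL poly-D-lysine overnight, rinse and dry. Next day, apply a 1:1 mixture of laminin (50 µg/mL) and collagen IV (100 µg/mL) for one hour at 37°C, followed by a saline rinse. This gives processes a surface to follow. Matrigel also serves, but laminin alone needs a pilot.
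5. **Cut 200–250 µm sections in ice-cold buffered saline.** Embed in 3% low-melt agarose first, because the soft tissue needs support.
6. **Limit incubator recovery to 1–3 hours.** Cut faces may become less sticky as they heal, although that explanation is unproven.
7. **Plate every slice with a sound rim, including hollow ones.** A wide-bore tip prevents tearing, and adding medium slowly avoids dislodging them.
8. **Feed after two days.** Slices should stay in place and sprout by about day four. If they lift, check how long they waited, since a new coating may not solve that.
9. **Stain after recording.** Astrocytes also emerge and produce calcium signals, so neuronal identity needs confirming.

These timings come from qualitative experience. Before adopting a longer wait, test it against same-day plating within one batch.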